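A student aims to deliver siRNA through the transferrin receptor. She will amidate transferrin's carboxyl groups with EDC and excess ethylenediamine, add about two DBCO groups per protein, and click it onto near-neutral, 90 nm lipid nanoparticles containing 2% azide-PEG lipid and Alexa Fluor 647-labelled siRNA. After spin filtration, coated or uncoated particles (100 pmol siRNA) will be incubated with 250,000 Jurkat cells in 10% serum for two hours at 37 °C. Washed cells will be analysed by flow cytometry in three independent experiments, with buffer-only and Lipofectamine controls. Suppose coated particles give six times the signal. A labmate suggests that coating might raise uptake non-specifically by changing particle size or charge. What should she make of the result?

Your labmate's concern depends on what is actually being attached. Transferrin coating normally uses the native protein, lightly modified on a few lysines. That approach relies on the protein staying mildly anionic, holding its iron and keeping its receptor-binding surface. Such a coat would add perhaps 10 to 20 nm and a slight negative charge, which would be unlikely to raise uptake sixfold in Jurkat cells. Size is therefore a minor worry.

Charge is different here, because EDC with excess ethylenediamine is a standard way to cationize a protein. Each reacted carboxyl loses a negative charge and gains an amine, a shift of up to two units. Transferrin has roughly 85 acidic residues, so converting even a quarter shifts its charge by around 40 units and makes it clearly positive. Two DBCO groups barely offset that. Many copies on a near-neutral particle will bind the anionic cell surface and drive adsorptive endocytosis, which can easily give a sixfold increase, even in 10% serum.

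The same chemistry may also remove the intended targeting. Carboxylates contribute to iron coordination and receptor contacts, so the modified protein probably binds its receptor less well. Neither uncoated particles nor Lipofectamine can separate these routes, and flow cytometry counts particles stuck to the surface as well as those inside.

She should read the result as increased cell association, most likely caused by cationization, and should not claim receptor targeting. I would remake the particles with native holo-transferrin carrying about two DBCO groups added directly to its lysines with an NHS ester. For the existing batch, she can measure zeta potential, compare an identically cationized albumin coat, and compete with excess native holo-transferrin or heparin. I expect the albumin coat to reproduce much of the gain, heparin to reduce it, and free transferrin to have little effect.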